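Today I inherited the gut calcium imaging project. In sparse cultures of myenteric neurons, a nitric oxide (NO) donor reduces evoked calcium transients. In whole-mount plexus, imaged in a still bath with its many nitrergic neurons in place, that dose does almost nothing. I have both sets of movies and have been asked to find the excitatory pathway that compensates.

A response already saturated by local NO cannot grow when I add more, so these movies need not imply any compensating pathway. I will first incubate whole mounts with NO synthase inhibitors or time-matched vehicle, then give the original donor dose, which needs no enzyme. For each group I will calculate transient amplitude after minus before, lengthening incubation until any recovery plateaus. If inhibited tissue regains the culture response while vehicle tissue stays flat, that supports saturation. It is only a possibility here, but I should test it before hunting circuits.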